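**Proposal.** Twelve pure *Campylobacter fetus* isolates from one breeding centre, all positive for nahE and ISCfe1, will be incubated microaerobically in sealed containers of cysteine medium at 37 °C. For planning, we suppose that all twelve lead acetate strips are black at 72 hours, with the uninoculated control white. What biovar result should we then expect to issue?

**Review.** Readers may object that subspecies *fetus* also makes H₂S, but the two markers together identify subspecies *venerealis*.

I paused instead over the single scoring time, since anything that lags behind such a limit is liable to be declared incapable. Some mutant mice likewise appear unresponsive to an implantation signal only because the uterus becomes ready after the usual dosing day. In the strip test, slowness leaves about one intermedius isolate in five negative at 72 hours, which is why negatives need a day-five reading and, if unchanged, transporter PCR.

However, a delay can mislead only through a negative result, and your scenario contains none. Every isolate would already have shown that it produces H₂S, and further waiting could not undo that. Expect to report all twelve as biovar intermedius at 72 hours, stating the method and incubation time as usual.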